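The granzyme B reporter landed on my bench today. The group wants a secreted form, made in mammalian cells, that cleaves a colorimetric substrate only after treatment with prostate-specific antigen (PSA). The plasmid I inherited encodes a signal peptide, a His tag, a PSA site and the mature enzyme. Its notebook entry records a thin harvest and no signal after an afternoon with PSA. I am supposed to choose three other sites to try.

I cannot blame the site yet. Low yield together with low activity points to the scaffold, since a milligram of protein need not be a milligram of activatable zymogen. This plasmid lacks trypsinogen's acidic, enterokinase-cleavable segment. Although foreign to granzyme B, that segment can improve expression and make the difference between usable activity and none. Three new sites in the old backbone could all fail for the same reason.

I will rebuild it as signal peptide, acidic segment, existing PSA site and mature granzyme B, with the cut exposing the exact mature N-terminus. The tag moves to the C-terminus. The evidence is thin, and the N-terminal tag could share the blame, so I also need a matched construct lacking only the segment.

For both, I will record yield and activity per milligram separately. Granzyme B can need about a day to activate fully, so my time course will run at least that long, with and without PSA. Our samples must be free of enterokinase, which would also trigger the reporter. Only then will I consider other sites.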